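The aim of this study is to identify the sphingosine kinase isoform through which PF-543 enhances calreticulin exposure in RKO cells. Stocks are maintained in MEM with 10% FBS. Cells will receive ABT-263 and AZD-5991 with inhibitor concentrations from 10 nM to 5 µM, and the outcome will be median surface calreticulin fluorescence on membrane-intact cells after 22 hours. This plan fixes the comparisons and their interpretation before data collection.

The primary analysis will use cultures rinsed 24 hours after plating and treated in 5% delipidated FBS. Ordinary FBS contributes sphingosine-1-phosphate (S1P), which may compensate for lost SphK1 activity and make the response appear to depend on SphK2. Parallel cultures in 5% ordinary FBS will serve as a comparator. Both media will have inhibitor-only controls and a separately chosen submaximal stimulus.

Enhancement will be calculated within each medium as E = fluorescence with stimulus plus PF-543 ÷ fluorescence with stimulus alone.

An E reliably above 1 at 100 nM in delipidated serum will support the sufficiency of SphK1 inhibition in that setting. A micromolar requirement that persists there, with SphK1 inhibition verified, will favor SphK2 or off-target activity. A micromolar response in ordinary serum alone will yield no assignment, and 5 µM will be considered nonselective.

Support for S1P masking is limited to one cell line, and delipidation may also alter other lipids and free drug levels. Secondary analyses will therefore test reversal by albumin-bound S1P and seek genetic confirmation in delipidated serum.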